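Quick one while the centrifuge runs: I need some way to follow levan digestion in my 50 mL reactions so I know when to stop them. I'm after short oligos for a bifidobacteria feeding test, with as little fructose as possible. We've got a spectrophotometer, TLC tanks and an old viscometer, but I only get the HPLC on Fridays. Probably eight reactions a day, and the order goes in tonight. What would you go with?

I'd go with TLC, since it shows oligos and fructose separately. Reducing sugar assays lump them together, and viscosity collapses before short oligos accumulate.

Order aluminium-backed silica gel 60 plates, 1-butanol, ethanol, thymol and sulfuric acid, plus fructose, sucrose, 1-kestose and nystose as approximate size markers.

Spot 1 µL at 5 to 10 g/L and run in butanol/ethanol/water (5:3:2), allowing about an hour for a 10 cm plate. In the hood, dip in 0.5% thymol and 5% sulfuric acid in ethanol, then heat at 110°C for 5 to 10 minutes.

Digestion continues while plates run, so do one time course first, boiling aliquots for five minutes. Stop subsequent reactions at the time when the origin has faded but fructose is still faint, and freeze aliquots for Friday's HPLC.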